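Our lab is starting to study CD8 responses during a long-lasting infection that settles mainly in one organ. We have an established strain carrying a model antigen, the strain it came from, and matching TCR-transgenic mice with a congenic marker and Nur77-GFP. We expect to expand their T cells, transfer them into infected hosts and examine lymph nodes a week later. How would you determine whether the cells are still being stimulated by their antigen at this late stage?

Most people would begin by measuring GFP in the draining node and using a distant node as background. Either choice can produce a false negative.

Expanded cells can carry equal GFP at day seven whether antigen is present or absent, even while complete dilution of a division dye differs by a factor of four to six. Culture carryover, induction by infection and decay of an earlier signal are all possible explanations. Distant nodes, meanwhile, can match draining nodes. In toxoplasmosis this can happen with very little parasite DNA outside the brain, so PCR cannot certify a node as antigen-free.

I would build the experiment around proliferation instead.

1. Infect parallel groups with the antigen-bearing and parental strains, and wait about five to six weeks. The parental group measures bystander division, which uninfected hosts cannot do.
2. Let the expanded cells rest and note their GFP level. Load them with CellTrace Violet, then promptly inject them intravenously.
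3. Harvest after seven days, keeping draining nodes, non-draining nodes and the infected organ apart.
4. Draw the donor gate on the congenic marker so that dye-negative cells are retained. Let unlabelled host CD8 cells set the limit for complete dilution.
5. Score each sample as F = 100 × completely diluted donor cells / all recovered donor cells. Do not read F as the proportion of the original transfer that responded.
6. Subtract the parental group's mean F from the antigen group's mean F for every node type. Analyse independent repeats with experiment as a block, and accept antigen dependence when the difference is reproducibly above zero.
7. Confirm that dye-negative donors build up in the organ only when antigen is present. High parental F suggests division driven by culture or inflammation.

Because cells recirculate, locating recognition requires an earlier harvest or an egress block after homing. The reporter's weakness is documented only in one model and at one time point. It may work earlier or with naive cells, provided it distinguishes your two infections.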